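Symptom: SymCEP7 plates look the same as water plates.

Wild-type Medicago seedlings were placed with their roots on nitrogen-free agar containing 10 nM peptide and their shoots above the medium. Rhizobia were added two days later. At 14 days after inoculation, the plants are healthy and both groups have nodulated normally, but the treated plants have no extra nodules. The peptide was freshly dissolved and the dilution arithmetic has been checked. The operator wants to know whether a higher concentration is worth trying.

Likely cause: The dose is too low, and raising it is the right response.

More peptide is the wrong remedy when a strong solution is being placed directly on the shoot. On cotyledon petioles, 10 nM promotes nodulation, 100 nM has no detectable effect and 1 µM inhibits it, so a null result there calls for testing lower doses. Here the peptide is in the agar and reaches only the roots. Most root-applied peptide stays outside the endodermis, which probably explains why 10 nM is ineffective by this route and about 1 µM works best.

Remedy: Repeat the assay at the normal root concentration.

1. Prepare nitrogen-free agar containing 1 µM SymCEP7. With a 1 mM stock, this takes 100 µl per 100 ml of medium. Mix it in thoroughly once the molten agar has cooled to pouring temperature.

2. Pour water controls from the same batch. Include 10 nM plates if you want a direct comparison with the failed condition.

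3. Set out about 24 seedlings per treatment over several sloped plates. Make sure that the roots touch the surface and the shoots remain clear.

4. Wait at least 48 hours before inoculating, as in the first attempt. The peptide needs about that long to appear in the root vasculature.

5. Score coded plates once during the first ten days and again on day 14.

6. Compare each peptide treatment with water, accounting for shared plates, and confirm the outcome in an independent run.

Expected outcome: Plants on 1 µM should carry more nodules than the controls, while those on 10 nM should again resemble them.

If the problem persists: Check the peptide's identity, hydroxylation pattern and stock concentration, and run a lot known to be active alongside it. Normal nodulation in the controls makes the inoculum an unlikely culprit.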